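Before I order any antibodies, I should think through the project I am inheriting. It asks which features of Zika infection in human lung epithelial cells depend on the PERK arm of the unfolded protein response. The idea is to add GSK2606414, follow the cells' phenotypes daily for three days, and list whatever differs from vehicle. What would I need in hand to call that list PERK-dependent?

My instinct is to show once that PERK is blocked and move on. But in Zika-infected lung epithelial cells, 1 μM of this drug also takes away part of the IRE1α phosphorylation at 48 and 72 hours, after sparing it at 24. One clean early blot would leave me crediting PERK for days when two sensors have changed.

So every phenotype day needs its own blot of PERK, phospho-IRE1α and total IRE1α. I'll start at 1 μM, carry DMSO and mock controls for each day, and confirm viability. I'll judge PERK by its band shift. For IRE1α, I'll take the phospho-to-total ratio from low exposures, scale it to that day's DMSO mock, and compare drug with vehicle over three independent repeats.

Could I just use less drug? Titration hasn't separated the effects, although that rests on one dose series.

I'll order all three antibodies and split my list according to the blots. Findings with PERK blocked and IRE1α spared, which I expect on day one, go under PERK. Later findings with both down go under a treatment that lowers phosphorylation of both.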